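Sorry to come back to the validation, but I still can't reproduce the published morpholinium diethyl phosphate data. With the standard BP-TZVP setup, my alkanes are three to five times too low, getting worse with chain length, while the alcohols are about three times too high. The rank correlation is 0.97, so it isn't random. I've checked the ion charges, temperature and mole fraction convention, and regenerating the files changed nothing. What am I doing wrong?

Probably nothing. You have checked the usual setup mistakes, and this looks like BP-TZVP's bias in diethyl phosphate liquids. A convention mistake would move everything the same way, whereas your alkanes and alcohols err in opposite directions. Assuming these are limiting activity coefficients, the model is making the liquid too welcoming to hydrocarbons and underestimating hydrogen bonding between alcohols and the phosphate. A small error per methylene group explains the growth with chain length.

Run BP-SVP-AM1 and BP-TZVPD-FINE, each with matching files. The cheaper SVP-AM1 tends to come closest for hydrocarbons in these liquids, though still low. FINE usually suits alcohols, ketones and ethers but can overshoot alkanes badly. Evidence for this ordering is mixed, so compare all three with your data and choose the smallest root mean square ln gamma error for each solute family.

To confirm your setup, reproduce a published COSMO-RS calculation for a common ionic liquid using the same parametrization. Then run an imidazolium dialkyl phosphate against experiment to see whether the bias follows the anion. If it appears only with morpholinium, check that cation's conformers and the paper's water content and adsorption corrections.

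For screening, a rank correlation of 0.97 is good enough to proceed, though ranking different liquids needs its own check. For absolute values, even the best level may be off twofold, so fit experimental against calculated ln gamma separately for each solute family and test on points you left out. Take particular care with alkane/alcohol selectivities, where your current errors compound to a factor of 9 to 15. Report the remaining bias and consider the validation done.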